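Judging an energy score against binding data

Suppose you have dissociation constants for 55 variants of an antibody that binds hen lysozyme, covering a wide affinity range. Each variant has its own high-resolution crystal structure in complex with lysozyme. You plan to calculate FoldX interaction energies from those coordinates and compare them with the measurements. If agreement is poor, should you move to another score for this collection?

Yes. Poor agreement can mislead when variant structures have to be modeled from a template. For variants of the antibody VRC01 bound to two related antigens, FoldX correlates with affinity about twice as well on Rosetta models as on Modeller models. Here, however, every structure is experimental, so no model-building program stands between the data and the score. Run RepairPDB to tidy the side chains, calculate the interaction energies, and correlate them with ΔG = RT ln Kd. If the correlation is poor, move to another score.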